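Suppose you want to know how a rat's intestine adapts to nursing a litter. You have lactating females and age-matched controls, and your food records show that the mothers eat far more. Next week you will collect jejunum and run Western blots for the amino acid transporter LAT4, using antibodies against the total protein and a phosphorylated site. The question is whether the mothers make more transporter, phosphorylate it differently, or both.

Most of you would scrape off the mucosa and race to the liquid nitrogen. But think about what the slide does. It probably tears cells open and stirs them into mucus and digestive proteases, so even a quickly frozen sample can contain too little intact LAT4 to blot. What matters most is to clean the tissue and lift off whole villi before you break any cells.

Keep everything at 0–4°C, and use PBS without calcium or magnesium. Protease and phosphatase inhibitors go in at collection and lysis, and ideally into the EDTA too.

Slit the gut and wipe off contents and mucus with a coverslip at 45°, sparing the lining. Drop 1–2 cm pieces into 20 mL PBS, then give them three 20 mL washes, each with ten seconds of hard shaking. Rotate them slowly in PBS with 2 mM EDTA for 30 minutes, and pour that away. Add 20 mL PBS, invert gently five times, and save the liquid. Repeat in fresh PBS with 15 forceful inversions. Look for villi in both fractions, and adjust the shaking if they are scarce.

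Spin them down at about 400 × g for five minutes. Resuspend in PBS, spin at 1,000 rpm, roughly 180 × g, for three minutes, and discard the supernatant. Only now do you lyse, with two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. Clear for 15 minutes at 2,000 × g, then spin the supernatant for an hour at 100,000 × g. Snap-freeze the membranes in 30 µL of that buffer for storage at −80°C.

Load 15 µg after 20 minutes in reducing Laemmli buffer at room temperature, and calculate (phospho-LAT4/actin)/(total LAT4/actin).

In mice, phosphorylation changes stay detectable despite the wait, although any drift is unmeasured. For rats, try a spare animal first, confirming that your antibodies work and that LAT4 runs at full length without smaller fragments.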